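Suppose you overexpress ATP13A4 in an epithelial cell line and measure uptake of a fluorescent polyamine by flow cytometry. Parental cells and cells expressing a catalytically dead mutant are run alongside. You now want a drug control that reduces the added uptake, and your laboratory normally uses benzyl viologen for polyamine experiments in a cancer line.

Why might the usual drug mislead you? Benzyl viologen can inhibit one line's native uptake yet spare uptake driven by overexpressed ATP13A4 in another, making an active transporter look unimportant.

What should you use instead? Apply 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, for 30 minutes before adding the probe. It competes with polyamines for uptake.

How will you know that it worked? The gap between wild-type and mutant fluorescence should shrink while cells stay viable. Evidence is limited to one overexpression background, so check both drugs in yours.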